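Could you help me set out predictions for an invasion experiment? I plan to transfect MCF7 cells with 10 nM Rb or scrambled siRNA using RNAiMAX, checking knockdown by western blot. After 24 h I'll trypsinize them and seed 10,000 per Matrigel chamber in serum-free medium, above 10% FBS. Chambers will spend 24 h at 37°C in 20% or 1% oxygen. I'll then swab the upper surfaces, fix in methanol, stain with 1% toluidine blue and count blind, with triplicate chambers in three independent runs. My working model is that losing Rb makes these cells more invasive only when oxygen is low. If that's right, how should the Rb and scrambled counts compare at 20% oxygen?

Let's walk the cells through and see whether anything besides oxygen could separate our groups. RNAiMAX can stress membranes, and trypsin clips surface proteins, including those used for adhesion. Both groups get the same treatment, though, and have a day in the chamber to recover. The siRNA has another consequence: losing Rb loosens the G1 checkpoint, so those cells might keep dividing in serum-free medium and inflate our count. However, MCF7 cells take roughly a day or more to double, while serum diffusing upward and growth factors in Matrigel help keep the controls cycling too. Over 24 hours, we would expect only a small difference from growth.

Could the medium and gel restrict oxygen enough to make our 20% chambers hypoxic? That happens beneath dense, rapidly respiring cultures, but 10,000 cells make a sparse layer in a standard insert. Their consumption should leave them far above the 1% condition.

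Then we swab, fix and stain. Swabbing removes the gel along with the upper cells, methanol shrinks the remaining cells, and toluidine blue can colour leftover matrix. None of that should favour either siRNA when we count nucleated cells on the underside. The more relevant limit is that MCF7 cells invade poorly, so low counts could hide a small difference. That limits how tightly we can claim equality, but a substantial rise would still show above a low baseline.

If your model is right, we should see about the same low counts for Rb and scrambled siRNA at 20% oxygen, giving a ratio near one despite a clear knockdown on the blot. At 1% oxygen, the Rb counts should exceed the scrambled counts. Support for the model comes from that ratio increasing in hypoxia, whereas a clear, reproducible Rb advantage at 20% would count against the effect occurring only when oxygen is low.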